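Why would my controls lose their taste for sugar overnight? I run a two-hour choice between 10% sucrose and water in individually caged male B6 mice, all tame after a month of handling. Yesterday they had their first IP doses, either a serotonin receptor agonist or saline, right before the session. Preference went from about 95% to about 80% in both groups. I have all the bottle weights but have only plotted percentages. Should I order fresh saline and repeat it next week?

Reading the percentage as appetite for sugar is customary, but it also falls when mice simply drink more water, because it is 100 × sucrose / (sucrose + water). Plot each bottle separately, subtracting empty-cage drip. If water rose and sucrose held, suspect the unfamiliar injection itself. Tame mice can do this too, and fresh saline is unlikely to help.

Set aside about two weeks. Establish normal ranges over three or four uninjected sessions, then inject saline immediately before the session every day until the retest. Avoid gaps, as the extra drinking can keep recurring with alternate-day injections and tends to subside with daily ones.

Watch water on the injected days, since sucrose can look normal throughout. A sensible, though unvalidated, signal to proceed is three successive sessions with water and preference back in range. Use those as your baseline, and keep a saline group alongside the agonist.

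This rests on limited evidence in males, so let your own controls confirm it. For now, yesterday's percentages don't establish any loss of reward.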